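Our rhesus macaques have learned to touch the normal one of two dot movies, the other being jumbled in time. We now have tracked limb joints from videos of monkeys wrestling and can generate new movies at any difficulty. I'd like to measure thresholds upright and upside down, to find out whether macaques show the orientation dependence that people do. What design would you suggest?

The decisive choice is where the jumbling happens. Put it between the joints of each limb. In people, inversion roughly doubles that threshold, whereas it barely changes the threshold for displacing complete limbs in time. With the latter design, a monkey that sees just as we do could appear indifferent to orientation.

Render every animal headless, with three randomly selected limbs of three joints each. Cut the normal and jumbled movies independently, at about S = 1.5 seconds. For difficulty k, generate three time shifts between −kS/2 and +kS/2. Give every limb all three, one per joint, reshuffled from limb to limb. Keep half the points visible, replacing them asynchronously after about 120 milliseconds.

Adjust k on separate upright and inverted tracks, inverting both movies, and take the inverted threshold over the upright at 75 percent correct. Add an equally long control in which each limb carries just one of the shifts.

These expectations come from sparse human evidence, so try both versions on people with your footage before interpreting the monkeys' ratios.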